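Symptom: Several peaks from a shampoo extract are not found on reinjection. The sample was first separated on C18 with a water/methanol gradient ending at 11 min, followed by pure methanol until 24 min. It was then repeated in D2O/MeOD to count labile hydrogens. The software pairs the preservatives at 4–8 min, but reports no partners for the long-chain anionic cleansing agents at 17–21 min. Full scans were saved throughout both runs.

The usual response is to assume lost sensitivity or stronger retention, and to inject more or prolong the run. Both overlook the earlier part of the chromatogram. Surfactants with a polar head and long apolar tail that normally elute in the methanol hold can come out up to about 10 min sooner in D2O/MeOD.

Search the existing full scans from 9 min, two minutes before the gradient ends, to beyond each normal retention time. Inspect 11–14 min first for a cluster of sharper peaks. Extract [M−D]⁻ at the normal ion's m/z plus (n−1) × 1.00628, where n counts hydrogens on O, N or S. An acid with only one such hydrogen keeps its m/z.

Reacquire MS/MS with an inclusion list and that same wide window for every late peak, because some stay put. Confirm partners by accurate mass, fragments and homologues moving consistently. Gradient peaks can stay at about ±0.4 min.

This behavior is documented on just one column type, so run a late surfactant standard in both eluents before narrowing anything.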